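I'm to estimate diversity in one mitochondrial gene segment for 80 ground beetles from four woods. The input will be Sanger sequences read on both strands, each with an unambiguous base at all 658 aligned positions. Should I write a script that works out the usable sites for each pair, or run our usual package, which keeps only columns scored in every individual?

The package screens the data before summarising them, so I should ask what it throws out. A screen distorts an estimate when the rejects are unusually rich in whatever is being counted. With reference-mapped genomes of uneven depth, that happens readily: variable sites fail most, and insisting on full columns strips out variation. There I'd choose sufficiently deep genomes and tolerate missing calls.

But this needs some columns to be rejected. Every beetle here has a base at every position, so all 658 columns pass. My script would select those same 658 for every pair and return identical distances, after costing me an afternoon. I'll run the usual package on all 80 sequences and report the segment's diversity for each wood.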